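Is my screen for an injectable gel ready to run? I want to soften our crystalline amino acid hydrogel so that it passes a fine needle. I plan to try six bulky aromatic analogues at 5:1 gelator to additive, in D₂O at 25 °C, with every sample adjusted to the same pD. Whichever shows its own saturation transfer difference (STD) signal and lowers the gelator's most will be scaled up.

Best answer: Acidity would be the usual worry, but matching pD covers that. My concern is that you are running a competition assay on a host made of one of the competitors. Such a host has no fixed number of sites, so a newcomer can add to it without evicting anything.

Here an analogue could join the fibres, draw more gelator into the solid and still lower gelator STD, probably by slowing release. Neither bulk nor visible exchange excludes this, so your winner might be the stiffest gel of the six.

Gelator STD can fall whether a gel stiffens, softens or stays the same, so find out where each component is before ranking. Once intensities plateau, measure dissolved gelator by fully relaxed proton NMR against a coaxial standard, including an additive-free control at the same gelator concentration. Then record carbon-13 cross-polarisation magic angle spinning (CP/MAS) spectra, which detect rigid material. Keep the gels wet, because drying precipitates solutes. Broad additive peaks with less dissolved gelator warn of stiffening. Shortlist the analogues that stay out of the solid and raise dissolved gelator, and confirm softening by rheology before scaling up.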